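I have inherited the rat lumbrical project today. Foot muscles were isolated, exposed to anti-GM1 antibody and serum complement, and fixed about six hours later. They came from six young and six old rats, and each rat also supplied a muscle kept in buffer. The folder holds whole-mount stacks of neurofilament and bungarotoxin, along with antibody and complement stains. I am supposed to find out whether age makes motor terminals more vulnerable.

My first thought is to measure neurofilament inside each endplate outline, but that only works if damage removes the protein. This soon after complement attack, it may be lying there in bright pieces. Both ages could then look well preserved even if one were badly injured. What I need is the share of terminals whose branches are still continuous.

The evidence for this pattern is limited and comes from mice, so I cannot assume it holds in rats. I will start by viewing a few exposed and buffer muscles to see whether the stain vanishes or breaks up. If it vanishes cleanly at both ages, signal will do. If it breaks up, I will save example images and write down my rules before comparing ages.

Someone else can rename the files. With neurofilament switched off, I will mark at least 100 endplates per rat in each condition. Then I will switch it on and judge each by eye. Connected, well-defined branches are normal. Separate pieces or dots are fragmented, even when they fill the endplate. Background alone is absent. I must step through the planes at every suspected break, since a projection can hide a gap. The buffer muscles will show me how much irregularity to allow, which matters because old junctions can look untidy anyway.

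Each rat gets 100 × normal / (normal + fragmented + absent) for each condition. Fragmented terminals never enter the numerator. I will compare the drop from buffer to exposed muscle between ages, with six replicates per age, and plot all three classes. Intensity and coverage can be supporting data.

Before trusting the answer, I want overwhelmingly normal buffer muscles, agreement from a second blinded reader and similar antibody binding at both ages. I will also set the scores against C3c and membrane attack complex staining. Isolated muscles give me no breathing data to check against, and these images cannot tell me whether the damage would be permanent.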